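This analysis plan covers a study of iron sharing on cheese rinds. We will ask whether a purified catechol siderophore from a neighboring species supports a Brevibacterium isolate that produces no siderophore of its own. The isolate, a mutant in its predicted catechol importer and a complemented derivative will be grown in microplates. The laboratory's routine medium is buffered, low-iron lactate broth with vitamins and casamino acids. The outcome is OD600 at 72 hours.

Medium qualification will precede any test of the siderophore. Casamino acids may themselves provide catechol-like iron carriers, so wells receiving no siderophore cannot be presumed free of one. A direct comparison could understate cross-feeding and misclassify the mutant as generally unfit. Because support for this effect comes from staphylococci, we treat it as a possibility in Brevibacterium.

Washed strains will be compared in a design crossing casamino acids, present or absent, with added FeCl₃ at 0 or 20 µM. A supplement-dependent parent advantage removed by iron and by complementation will be read as background ligand activity. A deficit persisting with iron will be investigated separately.

The main experiment will omit the hydrolysate. Purified amino acids will be added only as needed for iron-replete growth, and that recipe will be requalified. Acceptance requires poor growth of parent and mutant without ligand, good growth of both with excess iron, and rescue of only the parent by a known usable catechol.

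The endpoint is each strain's blank-corrected OD with siderophore minus its value without. Importer dependence requires this difference to decline in the mutant and recover upon complementation.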